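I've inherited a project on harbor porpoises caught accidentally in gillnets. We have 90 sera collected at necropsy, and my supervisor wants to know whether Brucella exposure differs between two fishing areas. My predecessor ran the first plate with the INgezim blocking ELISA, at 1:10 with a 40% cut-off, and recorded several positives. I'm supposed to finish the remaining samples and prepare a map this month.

What catches my eye is that porpoise serum went in at a dilution meant for livestock. Any interference with the kit's antibody looks like a positive, so I might end up mapping background blocking. Dolphins give false positives at 1:10 and are provisionally run at 1:20, with infections starting to be missed at 1:40. I can't assume porpoises match them.

First I need sera from culture-confirmed porpoises, plus dozens from porpoises in human care without wild contact or compatible illness, and with earlier negative serology. I'll test duplicates at 1:5, 1:10, 1:20 and 1:40, and plot inhibition for both groups, using 100 × (1 − sample optical density / negative control optical density). Among dilutions with no false positives, I want the one that finds the most confirmed cases. Then I'll recheck it on other reference sera, if any exist, and give confidence intervals.

Those negatives will be hard to find, and bycaught animals can't replace them. Without them, I'll have to say that specificity is unknown and the map may overstate exposure.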